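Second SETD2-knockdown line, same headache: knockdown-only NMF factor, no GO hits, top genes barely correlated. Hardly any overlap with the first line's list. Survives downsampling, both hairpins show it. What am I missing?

What recurs may be variability itself. If each cell misexpresses a different subset of genes, NMF can collect them into one factor with no GO hits, weak correlations and no shared cell state. The affected genes would depend on the line, hence the poor overlap. Two hairpins and survival after downsampling make off-target effects and depth unlikely.

That isn't established for SETD2, so test it in each line. Take the factor's top 5% of cells and calculate their median pairwise correlation over its top 20 genes. It should be lower than for coherent programs and for factors refitted at the same rank on 30 shuffles, permuting each gene across cells. If you have clones, usage should also track within-clone dispersion more strongly than shuffled factors do. Single-cell ATAC peak entropy rising with clone usage would be independent support.

As for mechanism, SETD2 deposits H3K36me3 across transcribed gene bodies, and its loss can cause cryptic initiation, splicing defects and readthrough into neighboring genes. The quickest test is to pool reads by condition and inspect coverage over the top 20 genes. Signal running in from an active upstream neighbor suggests readthrough, excess intronic signal suggests altered processing, and signal starting inside the gene suggests cryptic initiation. Then compare the top 200 genes with expression-matched background for length, distance to an active upstream gene and control H3K36me3. Recounting with and without introns is another cheap check.

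The next possibility is scattered derepression. If the genes are nearly silent in controls, score each cell by the fraction of its UMIs coming from normally silent genes, defining that set in held-out controls. Whichever defect you find, compare its burden between lines, since that can replicate even when the gene lists don't. It should also track H3K36me3 loss on a western.

Alternatively, this could be a small, uniform shift in weakly expressed genes, where counting noise hides the correlations. Pseudobulk differential expression and ranked enrichment across all genes will handle that better than a top gene list. If your controls didn't receive a control hairpin and the same selection, rule that out too.

If coverage is inconclusive, do stranded, rRNA-depleted bulk RNA-seq on both lines, with both hairpins and controls in triplicate. Standard 3' libraries largely miss internal starts, so a negative result there doesn't exclude them, and mapping them properly takes a 5' method such as CAGE.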